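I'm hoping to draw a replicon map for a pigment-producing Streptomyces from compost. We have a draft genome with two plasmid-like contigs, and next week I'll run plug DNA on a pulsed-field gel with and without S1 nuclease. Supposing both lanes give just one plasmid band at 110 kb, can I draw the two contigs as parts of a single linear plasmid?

A band's position doesn't tell you which molecules are in it. Some circles band untreated, and in at least one other genus a circle freed from the well by S1 can overlap another plasmid, so check before joining your contigs.

Blot both lanes, keeping the wells, with a unique probe for each contig. If only one signal starts in the well and joins the other after S1, draw two plasmids. Then cut each plasmid once, well away from any suspected ends. Draw a circle for one full-length fragment and a line for two shorter ones.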